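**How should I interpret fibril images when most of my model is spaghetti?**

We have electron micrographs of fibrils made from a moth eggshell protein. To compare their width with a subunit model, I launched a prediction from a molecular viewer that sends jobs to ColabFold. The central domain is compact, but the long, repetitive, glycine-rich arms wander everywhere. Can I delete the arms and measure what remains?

**Accepted answer:** Keep them until you have looked at the alignment. Launching ColabFold from a viewer still normally uses MMseqs2, which may cover your central domain and almost none of the arms. AlphaFold2 then tends to draw coil, so you could be deleting part of the ordered fibril.

Download the alignment and count how many sequences have a residue at each query position. If the count plunges in the arms, do the following.

1. Run Jackhmmer on the unmasked protein against UniRef90, small BFD and MGnify, and combine the results. For repeats, it sometimes finds hundreds of times more matches.
2. Try minimums of 20% identity and 50% query coverage, lowering the latter if you lose homologues of the central domain.
3. Make sure the arms are now better covered, then use that alignment for five Amber-relaxed models with eight ensemble passes, a separate setting from recycles.
4. See whether independent runs settle on the same topology.

Compare any recurring fold with your measured widths, and mention both searches when you publish. Support for this approach is limited: the extra matches may share only composition, and the arms may truly be flexible.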